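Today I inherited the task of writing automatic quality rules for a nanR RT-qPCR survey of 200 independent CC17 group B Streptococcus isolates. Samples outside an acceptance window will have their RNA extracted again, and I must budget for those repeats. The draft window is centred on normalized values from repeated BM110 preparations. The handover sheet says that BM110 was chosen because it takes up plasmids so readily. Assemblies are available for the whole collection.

Ready plasmid uptake is the clue, because it suggests a missing restriction barrier. BM110 indeed lacks SagCOH1II, which restricts incoming DNA and increases nanR transcription by methylating an upstream site. Its expression resembles a deletion mutant's, whereas about 91% of CC17 isolates are carriers. Depending on its width, this window could reject around 180 good samples, and extracting them again would fix nothing.

I need two windows. I will classify the assemblies by intact SagCOH1II genes, check the upstream motif, and confirm activity with a methylation-blocked enzyme, which should cut only noncarrier DNA. Next I will run cDNA dilution series on a carrier and BM110. An F-fold increase shifts Cq down by log2(F) at full efficiency, but I have to measure F.

Several independent carriers will define the carrier window, and every plate will include both controls. The BM110 window stays provisional until our noncarriers prove to fit it, since evidence on natural noncarriers is sparse. I will budget repeats only after judging pilot samples against the appropriate window.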